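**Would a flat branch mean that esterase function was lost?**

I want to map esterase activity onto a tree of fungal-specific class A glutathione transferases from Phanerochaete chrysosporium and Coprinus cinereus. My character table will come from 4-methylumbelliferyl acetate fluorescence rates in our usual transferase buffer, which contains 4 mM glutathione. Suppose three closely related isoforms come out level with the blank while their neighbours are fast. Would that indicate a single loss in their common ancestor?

**Best answer**

These enzymes can cleave that ester slowly with no glutathione present, and adding it at 5 mM speeds up some isoforms while leaving others undetectable. Your buffer is close to that level, so the flat branch could consist entirely of working esterases. You might be mapping their response to glutathione.

The ester probably binds at a site overlapping the glutathione site, although a weak signal buried in higher background would look similar. Neither would be a loss of function.

Rebuild the table with two columns, one for no glutathione and one for 5 mM. Start with 2 µM enzyme and 200 µM ester in 30 mM Tris-HCl, pH 8.0, and read each minute for an hour, since the unassisted reaction manages only a few to about twenty turnovers in that time. Each column needs its own enzyme-free blank, because glutathione itself cleaves the ester. Include a mock purification to catch host esterase.

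Code an initial rate clearly above its blank in either column as present. Consider an ancestral loss only if the three isoforms fail in both.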